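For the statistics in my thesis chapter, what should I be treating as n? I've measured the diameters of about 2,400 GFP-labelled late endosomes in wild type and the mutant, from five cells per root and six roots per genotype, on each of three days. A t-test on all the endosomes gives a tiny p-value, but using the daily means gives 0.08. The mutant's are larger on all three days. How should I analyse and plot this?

I would use the root as n, giving 18 per genotype, with day as a block, assuming each root is a separate seedling. Endosomes within a root are not independent, so discard the pooled t-test.

Average the diameters within each cell, then average the five cells for each root. Analyse those 36 values by two-way ANOVA, which in R is lm(diameter ~ genotype + day). Report the difference with its 95% confidence interval, and check whether the effect varies by day.

If it varies appreciably, or each genotype grew on its own single plate each day, use a paired t-test on the daily means, with n = 3. Check whether your 0.08 came from a paired test, since pairing removes shared daily variation. If it did, the direction is consistent but three experiments give an imprecise estimate. Should you repeat it, fix the number of extra days beforehand and grow both genotypes on the same plates.

Show the data as a SuperPlot, with one dot per root, coloured by day, and larger symbols for the daily means, joined between genotypes. State the numbers of endosomes, cells, roots and days in the legend, and which was n. If diameters approach 250 nm, call them apparent diameters, because diffraction inflates them.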